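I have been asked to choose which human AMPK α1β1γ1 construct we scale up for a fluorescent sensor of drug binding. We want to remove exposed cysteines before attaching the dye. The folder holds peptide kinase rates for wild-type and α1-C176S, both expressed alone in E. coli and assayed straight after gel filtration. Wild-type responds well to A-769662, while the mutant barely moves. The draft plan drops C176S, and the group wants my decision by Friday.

These rates arise partly from what each protein did to itself in the bacteria. Neither gains α-Thr172 phosphate there, but wild-type autophosphorylates β1-Ser108 on roughly 60% of its molecules, whereas C176S emerges with none detectable. That phosphate stabilises the pocket where A-769662 binds. A perfectly functional mutant would therefore give this weak response, and dropping it could cost us a good scaffold.

I will first blot equal amounts for total α1, total β1, pThr172 and pSer108, with CaMKK2-treated wild-type as the positive control. I expect the untreated proteins to differ only in pSer108, though the evidence for this is limited enough that I need to see it myself. Next I will add AMP together with A-769662, which should activate the mutant synergistically.

The deciding comparison needs matched phosphorylation. I will incubate both proteins with CaMKK2 and MgATP until Thr172 and Ser108 both plateau, then repeat the drug titration. If C176S now responds well, it stays in the plan, and that incubation becomes part of sensor production.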